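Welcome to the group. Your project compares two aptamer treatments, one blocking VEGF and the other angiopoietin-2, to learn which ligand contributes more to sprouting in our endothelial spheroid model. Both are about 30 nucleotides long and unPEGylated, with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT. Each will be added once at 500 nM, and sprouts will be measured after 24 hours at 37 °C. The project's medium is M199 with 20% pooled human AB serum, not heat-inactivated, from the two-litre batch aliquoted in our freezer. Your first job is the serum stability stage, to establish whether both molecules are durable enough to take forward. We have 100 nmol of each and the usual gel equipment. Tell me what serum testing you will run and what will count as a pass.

The comparison could mislead us if one aptamer disappeared early and made its ligand look unimportant. That seems unlikely with this chemistry, since the 2′ modifications protect against ribonucleases and the inverted dT blocks the main serum exonuclease route. Any unmodified purines remain possible cleavage sites, though, so each sequence needs measuring.

Would a simple incubation represent the assay? Nuclease activity varies with species, batch, heating and storage, but we can use the very serum the spheroids will receive. Fresh or animal serum would answer a question we aren't asking. The lack of PEG matters mainly for renal clearance, which a culture well doesn't have. Cells could remove some aptamer, but their volume is tiny relative to the medium, so I see no need for a separate cellular study.

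Detection is no obstacle either. A 10 µl sample at 500 nM contains 5 pmol, roughly 50 ng, which is ample for SYBR Gold without a label that might alter stability. The sequences may stain differently, so each will be compared with its own starting band. Serum proteins can hold nucleic acid in the wells and mimic loss, which a proteinase K digestion should prevent.

I therefore expect the ordinary test to be sufficient, and am fairly confident both will pass. I will incubate each folded aptamer at 500 nM in M199 with 20% of our AB serum, not heat-inactivated, at 37 °C in triplicate, sampling at 0, 2, 6 and 24 hours. This needs less than 1 nmol of each. Samples will be stopped with EDTA and SDS, digested, and run on a 20% urea polyacrylamide gel beside untreated aptamer and a medium blank. My pass criterion is a mean of at least 80% of the starting full-length band remaining at 24 hours. If both meet it, they go straight into the spheroids.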